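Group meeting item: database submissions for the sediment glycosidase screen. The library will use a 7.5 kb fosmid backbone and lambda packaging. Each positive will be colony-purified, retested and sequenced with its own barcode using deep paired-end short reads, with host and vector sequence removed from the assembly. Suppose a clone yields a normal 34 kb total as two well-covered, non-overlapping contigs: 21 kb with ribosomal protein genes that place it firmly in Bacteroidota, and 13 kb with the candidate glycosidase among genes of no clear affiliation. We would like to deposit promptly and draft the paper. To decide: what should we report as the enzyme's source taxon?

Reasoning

Do the ribosomal protein genes identify the enzyme's source? They identify the 21 kb contig. I can extend that to the glycosidase only if both contigs came from one original DNA fragment.

Could this be a mixed colony? Purification makes that unlikely. Could it be stray sequence? Individual barcodes and good coverage argue against that. So both pieces probably sit in one clone.

Why, then, are there two contigs? Deep sequencing should usually assemble a single insert of this size in one piece. A repeat could break it. So could removing a stretch that resembles the host. But there is another possibility. Two unrelated fragments could have been ligated into one construct, with vector between them. Removing vector sequence would then leave exactly two clean contigs.

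Doesn't the normal total rule that out? I need to add it up. Lambda packages roughly 38 to 52 kb. One backbone plus 34 kb makes 41.5 kb. Two backbones make 49 kb. Both fit. Neither fragment would be packaged alone with one backbone, but packaging selects for total length and cannot tell whether the pieces share an origin. The normal size therefore gives me little comfort.

Does the smaller contig offer independent support? No, its genes have no clear affiliation. I can't say that a chimera is more likely than an ordinary assembly break. I do think it is too plausible to ignore in a database record.

What would settle it? I would sequence the intact fosmid with long reads, keeping the vector in. Vector between the pieces would void the link. A continuous insert would support it, provided the join looks like natural genomic sequence.

What should be reported now? I would deposit the contigs separately and list the enzyme's source as an uncultured organism from a sediment metagenome, taxon unassigned. Bacteroidota should wait for that check.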